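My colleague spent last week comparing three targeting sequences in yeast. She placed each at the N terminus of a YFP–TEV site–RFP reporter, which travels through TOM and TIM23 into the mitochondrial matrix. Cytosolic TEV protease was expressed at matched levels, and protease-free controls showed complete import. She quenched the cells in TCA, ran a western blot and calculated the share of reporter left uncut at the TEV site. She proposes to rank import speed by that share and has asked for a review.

Her analysis is appropriate. Protection from cleavage becomes a doubtful measure when an organelle imports folded proteins with their partners, as peroxisomes do, because bound protease can probably enter and go on cutting. Her reporter passes through TOM and TIM23, which thread cargo through as an unfolded chain, so a bound protease would be left outside. With protease levels matched and lysis quenched, the uncut share reflects import that beat cleavage. She should go ahead with the blot, keep the bands within the linear range, and rank the most protected reporter as fastest.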